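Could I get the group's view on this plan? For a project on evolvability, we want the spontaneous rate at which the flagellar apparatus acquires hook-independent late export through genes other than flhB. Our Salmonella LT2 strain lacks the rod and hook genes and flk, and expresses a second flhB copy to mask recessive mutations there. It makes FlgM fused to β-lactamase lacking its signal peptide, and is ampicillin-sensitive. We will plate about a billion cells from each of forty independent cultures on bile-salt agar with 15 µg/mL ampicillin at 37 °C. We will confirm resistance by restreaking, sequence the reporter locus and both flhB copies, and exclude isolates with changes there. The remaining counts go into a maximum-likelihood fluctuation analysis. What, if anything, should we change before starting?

The quantity you want is a rate of altered flagellar export, while the quantity being counted is ampicillin resistance without changes in the reporter or flhB. I need to know whether those are nearly the same thing.

With flk already absent and recessive flhB mutations masked, the easiest routes have been removed. What remains may require rare, particular substitutions in export proteins. Meanwhile, a billion cells per plate will include many ordinary loss-of-function mutants. At only 15 µg/mL ampicillin, increased efflux or reduced permeability could permit growth, and bile can itself induce efflux. Mutations letting some fusion reach the periplasm by another route could also qualify. These would restreak perfectly well and have clean sequences at all three loci, so they could dominate your estimate.

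Other concerns seem smaller. Restreaking should remove satellites and transient survivors, and sequencing should catch a reporter that has acquired a signal peptide. The missing rod is appropriate, since export then delivers the fusion to the periplasm. Forty cultures is a reasonable number, and maximum likelihood accommodates jackpots. It cannot, however, recognize that the wrong mutants were counted.

Raising the ampicillin concentration might reduce background, but would also discard weak export mutants and change the rate being measured. I would rather ask directly whether resistance needs the flagellar apparatus. Removing the MS ring should disable export while leaving class 2 transcription of the reporter available, whereas removing flhDC would eliminate both.

I would keep the selection and add one requirement before counting: resistance must disappear when a marked fliF deletion is transduced into the isolate. Score several transductants each, since a nearby causal mutation could be replaced along with fliF. Test every colony from sparse plates and a random sample from jackpots, then fit the corrected counts, keeping cultures with no qualifying mutants as zeros. I cannot say how large the background will be, but I am quite sure that without this step the result could not be attributed specifically to flagellar export.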